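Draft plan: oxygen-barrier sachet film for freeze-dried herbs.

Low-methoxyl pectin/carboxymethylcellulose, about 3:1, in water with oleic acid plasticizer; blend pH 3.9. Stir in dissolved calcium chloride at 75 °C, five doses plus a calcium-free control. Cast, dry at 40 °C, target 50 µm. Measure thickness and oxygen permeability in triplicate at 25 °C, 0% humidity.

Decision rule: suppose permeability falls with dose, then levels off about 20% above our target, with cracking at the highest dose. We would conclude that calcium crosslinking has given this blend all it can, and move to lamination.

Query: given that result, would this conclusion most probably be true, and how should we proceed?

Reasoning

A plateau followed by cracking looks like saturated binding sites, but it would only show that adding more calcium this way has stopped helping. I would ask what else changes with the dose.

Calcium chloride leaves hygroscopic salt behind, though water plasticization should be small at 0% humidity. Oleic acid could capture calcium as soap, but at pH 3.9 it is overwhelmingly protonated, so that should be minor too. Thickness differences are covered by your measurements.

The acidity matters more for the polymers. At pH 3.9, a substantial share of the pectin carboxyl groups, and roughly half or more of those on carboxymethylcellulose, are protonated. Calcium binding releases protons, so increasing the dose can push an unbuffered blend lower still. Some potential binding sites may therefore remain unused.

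Could the series reveal that? Every dose uses chloride, which cannot take up the released protons, so triplicates would reproduce the same ceiling. A weakly basic anion would absorb them while delivering the same calcium. The conclusion is therefore probably premature, and you might laminate needlessly.

On limited experimental evidence, chloride takes such a blend to about pH 3.5, where half the pectin carboxyls are uncharged. Calcium acetate or propionate gives about 4.4 to 4.8 and has given lower oxygen permeance. Extra crosslinking is the likely explanation but is unproven, and results vary between labs, so check it in your blend.

Repeat your best uncracked dose with equimolar calcium propionate, using 1.68 g per gram of anhydrous chloride or 1.27 g per gram of dihydrate. Confirm a casting pH around 4.4 to 5.0, and compare thickness-corrected permeability with chloride films cast alongside. Move to lamination only if the propionate films also miss the target.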